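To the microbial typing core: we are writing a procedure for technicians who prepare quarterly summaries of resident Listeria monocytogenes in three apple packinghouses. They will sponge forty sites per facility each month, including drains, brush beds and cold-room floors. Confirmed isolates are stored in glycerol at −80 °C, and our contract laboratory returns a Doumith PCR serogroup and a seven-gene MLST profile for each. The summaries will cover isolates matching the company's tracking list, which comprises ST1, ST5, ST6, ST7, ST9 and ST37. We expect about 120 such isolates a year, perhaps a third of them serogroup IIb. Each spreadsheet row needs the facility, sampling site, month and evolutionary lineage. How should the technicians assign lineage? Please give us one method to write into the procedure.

I have two results available for every isolate, and either might give lineage. The familiar shortcut uses serogroup, assigning IIb and IVb to lineage I and IIa and IIc to lineage II. Its weakness is that the PCR markers do not track ancestry perfectly, and some lineage III isolates, for example, can give misleading patterns. That matters in an unrestricted collection, but these summaries include only six named sequence types.

Are any of those six ambiguous? ST1 and ST6 are lineage I and normally IVb. ST5 is lineage I and normally IIb. ST7 and ST37 are lineage II and normally IIa, while ST9 is lineage II and normally IIc. Having a third of the isolates in IIb therefore raises no alarm, since ST5 would account for them. An unusual IIb strain from another lineage would have a different sequence type and would not enter these summaries.

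So both routes should agree here. The technicians must already read the sequence type to decide whether an isolate belongs on the list, however, and it reflects ancestry more directly. Using it saves consulting a second field and avoids having to interpret an atypical PCR pattern.

Would recombination make me want a tree or whole-genome sequencing? The lineages are deeply separated, and an exact match at all seven loci to one of these well-characterized types is ample for placing an isolate. Genome sequencing would help establish whether repeated isolates represent one persistent strain, but the lineage column does not require that resolution.

I am very confident that a fixed sequence type lookup is sufficient, and I would write the procedure this way: "Assign lineage from the MLST sequence type reported by the contract laboratory. Record ST1, ST5 and ST6 as lineage I. Record ST7, ST9 and ST37 as lineage II."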